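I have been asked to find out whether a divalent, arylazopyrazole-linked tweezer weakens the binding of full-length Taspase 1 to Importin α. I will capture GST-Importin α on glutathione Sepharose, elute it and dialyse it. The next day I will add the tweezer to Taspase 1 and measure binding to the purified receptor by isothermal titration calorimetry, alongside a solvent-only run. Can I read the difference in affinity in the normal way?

A change in binding can be credited to a compound's action on the proteins only if the compound is not also acting on a solid support in the assay. Most tweezers of this family stick to glutathione Sepharose, which is why their GST pull-downs cannot be read. In my procedure, though, the Sepharose is only a purification tool. The receptor leaves it before any tweezer is added, so compound and resin never meet. I need no bead control and no change of assay.

I will work through the usual steps.

1. I will wash the column, elute GST-Importin α with glutathione, and dialyse both proteins against the same batch of buffer. Then I will clarify them and measure their concentrations.

2. I will titrate receptor into Taspase 1 with solvent alone, continuing to saturation, to obtain the uninhibited dissociation constant, KD.

3. I will irradiate the tweezer at 520 nm for the E isomer or 365 nm for Z, and preincubate it with fresh Taspase 1 for a fixed time. It goes in before the receptor because bench experience is that tweezers fail to displace a tight complex once it has formed.

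4. I will repeat the titration at the same temperature, matching compound and solvent concentrations between syringe and cell.

5. I will run the normal blanks, injecting each receptor solution into its matching buffer to measure dilution heats, and check that GST alone does not bind Taspase 1.

6. I will subtract the blanks, fit the curves, inspect saturation and confidence intervals, and divide the apparent KD with compound by the solvent KD across independent repeats.

This already tests full-length protein in solution. I will proceed as planned and report a reproducible rise in apparent KD as inhibition in vitro.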